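How many substances does one peak contain? When lipid particles carrying plasmid are analyzed by capillary electrophoresis under mRNA conditions, unpackaged DNA keeps pace with the particles. Seeing nothing separate, a user may declare that every plasmid is enclosed.

Likewise, a native activity gel barely separates green-tagged SOD1 enzyme from the untagged version made by mouse cells, because charge and shape matter alongside weight. The tagged enzyme then appears more active than it is. Both measurements collapse two populations into one.

Consider this request to our facility.

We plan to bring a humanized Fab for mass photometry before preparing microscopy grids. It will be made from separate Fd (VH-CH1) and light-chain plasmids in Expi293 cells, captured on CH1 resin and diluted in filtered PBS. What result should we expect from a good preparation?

This sample could contain alternative assemblies closer in mass than the instrument resolves, and those would merge. Expect one peak near 50 kDa, whether it holds pure Fab or includes Fd–Fd, hidden like the loose plasmid or host enzyme. Calling it all Fab could overstate your usable material.

In CHO culture, some humanized heavy chains escape BiP chaperone retention as disulfide-linked homodimers, even with light chain co-transfected. CH1 capture, gels, SEC-MALS and melting all miss the distinction. The rate in your host is unknown, so request non-reduced intact LC-MS too. Send us the predicted Fd–light, Fd–Fd and light–light masses, allowing for modifications and subtracting 2 Da per disulfide.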